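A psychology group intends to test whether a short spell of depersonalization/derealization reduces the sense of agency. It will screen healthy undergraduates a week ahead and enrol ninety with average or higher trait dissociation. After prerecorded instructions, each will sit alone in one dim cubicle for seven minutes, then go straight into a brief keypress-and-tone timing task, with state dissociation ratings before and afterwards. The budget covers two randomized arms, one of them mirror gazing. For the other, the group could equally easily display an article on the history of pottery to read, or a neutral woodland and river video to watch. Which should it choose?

The comparison only works if the two arms end up differing in state dissociation, so I care most about what seven minutes of each control would do to these particular people. They have average or higher trait dissociation, and they will be alone in dim light, without even a live experimenter giving instructions. That setting already supplies some of the ingredients of an induction.

The video is attractive because it resembles mirror gazing: both involve sitting still and looking, with no verbal work. But a steady gaze at slow, repetitive scenery, with nothing to do, invites absorption and drifting detachment. Calling the footage neutral describes its emotional content and says little about whether it leaves someone feeling unreal. If it raises dissociation even moderately, the contrast shrinks, and forty-five people per arm gives good power only for a difference of around 0.6 standard deviations. The ratings would reveal that problem, but only after the budget had been spent, and there is no third arm to rescue the interpretation.

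Reading has its own possible drawbacks. A pottery article could bore people, although following text keeps the eyes moving and provides continuing, ordinary mental activity, which seems less conducive to detachment. It also differs from mirror gazing in cognitive demand, and that could carry over into timing judgments. I would expect little fatigue from seven minutes of easy prose, however, and the video would not equate arousal or self-focus either. Dim light need not make reading difficult, since the article will be displayed. Screening took place a week earlier and allocation is random, so neither should systematically favour one arm.

I cannot be sure the video would induce dissociation, but that risk threatens the very difference the experiment needs, whereas the poorer match from reading is a more modest limit on interpretation. The existing before-and-after ratings will show how well the arms separated.

I would choose the pottery article, presented as enough easy text to fill the seven minutes, on a fixed page so that participants get no extra practice at pressing keys to produce effects.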